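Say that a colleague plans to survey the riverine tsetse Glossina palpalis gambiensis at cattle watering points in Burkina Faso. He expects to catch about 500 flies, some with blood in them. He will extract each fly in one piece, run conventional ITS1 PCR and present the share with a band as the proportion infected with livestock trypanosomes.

**Question 1. Why might his figure differ from the proportion infected?**

A band can come from parasites that a fly has only ingested. In Kenyan tsetse species, hands-on experience is that an infected meal can leave the abdomen positive for up to eight days, but the head for only about one. Since wild tsetse go about three days or more between meals, abdomens can inflate a survey, and the head plus proboscis should do so less. His species is a different one, so he should compare the two parts before settling on either.

**Question 2. How should he make that comparison?**

He should preserve the catch in 95% ethanol at 4 °C and list each fly's site, species, sex, wing-fray age and, above all, visible blood. From a subset of fed and unfed flies, he separates the head, proboscis included, from the abdomen. He needs an unused blade and dish for each fly, and forceps rinsed after more than three minutes in 10% bleach.

He freezes the parts in liquid nitrogen, crushes them and purifies them on separate columns, eluting heads in 60 µL and abdomens in 100 µL. Each 10 µL reaction receives 20–200 ng of DNA and runs for 35 cycles, annealing at 58 °C. Products near 250, 480 and 600–700 bp indicate Trypanosoma vivax, T. brucei and T. congolense respectively. He sequences a selection and checks negative extracts with tsetse primers.

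**Question 3. How should the outcome guide the survey?**

If abdomen-only positives fall mainly among fed flies and head positives show no such pattern, he should proceed with heads. If positive heads are also tied to feeding, he should omit freshly fed flies. If many flies are positive only in the abdomen whether fed or not, he should dissect fresh midguts. For the PCR results, he should state the tissue used and replace "proportion infected" with "proportion with trypanosome DNA detected".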